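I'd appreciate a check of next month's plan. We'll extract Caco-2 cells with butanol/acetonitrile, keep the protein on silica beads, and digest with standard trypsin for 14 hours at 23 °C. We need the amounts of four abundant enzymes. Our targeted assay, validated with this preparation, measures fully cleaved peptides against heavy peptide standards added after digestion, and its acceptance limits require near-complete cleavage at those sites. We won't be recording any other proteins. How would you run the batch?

Keep your overnight digest and run the assay as validated.

I would advise differently for a discovery experiment on these beads. There, a rapid trypsin protocol at 60 °C identifies about 25–30% more proteins than room-temperature overnight digestion, and choosing by missed cleavages steers people to the shallower result. But the rapid protocol leaves more missed cleavages, and your assay cannot tolerate that. Any target sequence left inside a longer peptide is lost from the signal you measure. Standards added afterwards cannot correct for it, so the enzyme amount would read low. Extra identifications would be of no use with your fixed list of four.

1. Extract all wells with your validated solvent volumes and bead ratio, and remove the extract on the magnet.
2. Take equal protein input for each sample, and include your usual quality-control material and a blank.
3. Resuspend the beads in your established buffer, reducing and alkylating as your procedure specifies.
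4. Add standard trypsin at the validated ratio and incubate for 14 hours at 23 °C. Keep the timing the same throughout the batch.
5. Recover the peptides, add a known amount of each heavy standard, then acidify and desalt as usual.
6. Acquire the target peptides, and perform your normal cleavage check at the sites flanking them. Incomplete cleavage is the proper thing to watch here, because it bears directly on the numbers you report.
7. Multiply each light-to-heavy peak area ratio by the amount of standard added, or use your validated calibration curve, and divide by the protein input.

Repeat any sample that falls outside your existing acceptance limits. You have an assay that depends on thorough cutting and a digest already validated to provide it, so go ahead with the overnight incubation for the whole batch.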